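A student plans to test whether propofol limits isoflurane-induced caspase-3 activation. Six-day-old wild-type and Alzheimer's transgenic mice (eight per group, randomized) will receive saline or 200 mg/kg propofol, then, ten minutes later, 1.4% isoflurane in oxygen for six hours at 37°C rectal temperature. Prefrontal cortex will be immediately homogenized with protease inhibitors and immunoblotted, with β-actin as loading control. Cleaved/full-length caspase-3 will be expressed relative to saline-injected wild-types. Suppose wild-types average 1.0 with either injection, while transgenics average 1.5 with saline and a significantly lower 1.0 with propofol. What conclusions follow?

Since every pup receives isoflurane, it is fair to ask whether your student is measuring only normal developmental cell death. Consider what the cortex experiences, though. At six days its neurons depend heavily on activity for survival, and six hours of 1.4% isoflurane suppresses that activity near their peak vulnerability. Caspase-3 cleavage rises within hours, and immediate harvest catches it before the dying cells are cleared. For the signal to be merely background, a well-established apoptotic exposure would have to have done almost nothing, which is unlikely. A value of 1.0 is simply the exposed wild-type level.

The propofol pups also experience deeper anaesthesia, with more chance of carbon dioxide retention and low glucose despite warming and oxygen. That dose can itself promote neonatal apoptosis. These effects would mostly raise cleavage, so they are poor explanations for a one-third fall in transgenics, although they could mask some benefit in wild-types.

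The reasonable conclusion is that propofol reduces caspase-3 activation in isoflurane-exposed transgenic cortex by about a third, to the exposed wild-type level, with no detectable effect in wild-types. This supports attenuation of the isoflurane response in transgenics, and the genotype difference should be tested as a genotype-by-treatment interaction. It does not mean that propofol abolished activation or that isoflurane spared wild-types. Unexposed groups of both genotypes would be needed to say what fraction of the induced rise was prevented, or how much of the transgenic excess was present beforehand.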